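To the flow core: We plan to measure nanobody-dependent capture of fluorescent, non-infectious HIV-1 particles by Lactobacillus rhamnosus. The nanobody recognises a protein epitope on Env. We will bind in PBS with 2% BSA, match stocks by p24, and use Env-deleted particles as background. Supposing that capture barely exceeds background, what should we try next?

Most people would suspect unequal particle doses, but your p24 matching addresses that.

I would look instead at your only baseline, which is itself a substantial treatment. A control that moves the readout in the expected direction conceals part of the effect. Psychologists meet this when a supposedly neutral nature video makes viewers feel detached, so that their deliberate induction of detachment looks feeble. Your Env-deleted particles are that video, and they could make you abandon a working nanobody.

These particles can stick to L. rhamnosus more than Env-bearing ones do, probably through producer-cell glycoproteins binding bacterial lectins. Albumin doesn't compete for those sites. Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to the binding buffer for samples and controls. On limited evidence, expect background to fall four- to sixfold while capture holds. First run both particles on display and empty-vector cells, with and without sugar. Then estimate capture as display minus empty-vector signal with Env-bearing particles.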